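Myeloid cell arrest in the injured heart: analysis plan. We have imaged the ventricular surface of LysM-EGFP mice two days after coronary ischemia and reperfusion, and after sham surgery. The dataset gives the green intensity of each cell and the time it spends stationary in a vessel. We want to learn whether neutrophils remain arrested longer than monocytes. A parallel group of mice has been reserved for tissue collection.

The customary approach calls bright cells neutrophils and intermediate cells monocytes, but this assumes that a difference seen at rest survives inflammation. The reporter measures lysozyme promoter activity, which may shift as cells mature or become activated. In established Listeria infection of the spleen, the two populations end up with largely overlapping fluorescence. Support for that is limited, and it cannot be assumed for the heart, so we will test our own conditions before naming any track.

First, we will prepare cells from injured, sham and unoperated hearts, matching the ischemia duration and two-day interval used for imaging. Cytometer settings will be held constant. Resting blood will provide an additional reference because healthy hearts yield few neutrophils.

Second, and most importantly, identity will come entirely from antibodies. CD11b-positive cells will count as neutrophils if Ly6G-positive and Ly6C-intermediate, and as inflammatory monocytes if Ly6G-negative and Ly6C-high.

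Third, we will calculate two quantities per animal. The ratio is the neutrophil median EGFP over the monocyte median. The overlap is the sum of min(n, m) across shared intensity bins, where n and m are the fractions of each population in a bin. For equally abundant populations, no brightness rule can achieve an error below half the overlap.

Fourth, we will require that resting controls separate by EGFP and that surface markers distinguish both types after injury. With those conditions met, any convergence is probably biological. Each population will then be compared with its own baseline, since brightened monocytes would be overcalled as neutrophils and dimmed neutrophils would be missed.

Finally, if separation persists after injury and is evident in the images, we will compare arrest times between brightness classes. If overlap is substantial, we will report arrest times for myelomonocytic cells together. The subset comparison will then await an additional label or a depletion whose selectivity we have confirmed by staining.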